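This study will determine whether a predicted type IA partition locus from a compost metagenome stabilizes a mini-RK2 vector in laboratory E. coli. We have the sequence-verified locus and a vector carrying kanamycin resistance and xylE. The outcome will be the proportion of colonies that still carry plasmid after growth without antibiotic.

The primary comparison will be cassette versus empty vector, both carrying lacIq on the backbone and two symmetric, high-affinity lac operators. The operators will enclose the whole locus, including promoter and parS, and exclude the origin, trfA, marker and reporter. Media will contain no lac inducer. Bound LacI is intended to contain ParB, which after direct cloning could spread, silence vector genes and produce a false negative.

The same pair lacking lacIq will serve only to diagnose interference. Failure there will not count against the locus, because operators without extra repressor can leave even strong activity hidden.

We will first verify rapid loss of empty vector. If it is stable, we will weaken the trfA promoter and repress it with KorA and KorB, without IncC.

Three independent cultures per construct will be plated nonselectively at generations 0, 20 and 40. Retention will equal XylE-positive colonies divided by total colonies, validated by replica plating. Copy number will be measured by qPCR.

Because the roadblock has limited validation, lacIq-dependent stabilization will be reported as suggesting, without proving, masking by spreading.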